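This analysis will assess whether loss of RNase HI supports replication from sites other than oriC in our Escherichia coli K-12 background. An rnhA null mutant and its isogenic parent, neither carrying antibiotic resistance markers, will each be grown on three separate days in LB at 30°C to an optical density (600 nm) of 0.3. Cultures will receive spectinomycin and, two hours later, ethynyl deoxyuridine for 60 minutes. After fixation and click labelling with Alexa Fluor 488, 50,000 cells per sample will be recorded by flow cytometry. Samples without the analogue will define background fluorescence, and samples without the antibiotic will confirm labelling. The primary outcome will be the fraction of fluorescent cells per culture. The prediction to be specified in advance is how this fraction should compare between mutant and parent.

Your comparison depends on ordinary replication finishing before the label arrives. Spectinomycin blocks the protein synthesis needed for new initiation at oriC, but existing forks continue, so stragglers could label the parent. A round takes roughly 60–80 minutes at 30°C, however, and neither strain carries a resistance marker. Two hours at a fully inhibitory dose should clear most forks. To erase the contrast, a large share of parental cells would have to replicate well beyond that time, which is unlikely.

The mutant's forks might also finish more slowly because R-loops obstruct them. That could add some signal, but it is unlikely to dominate an hour of labelling after so long a wait. Cells lacking RNase HI can keep initiating from persistent RNA–DNA hybrids for hours without new protein synthesis.

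I would specify a substantially higher fluorescent fraction in the rnhA mutant, with the parent near the no-analogue background and both strains labelling well without antibiotic. Not every mutant cell need be positive. That result would support constitutive stable DNA replication, consistent with initiation outside oriC, although locating the start sites would require something like marker frequency sequencing.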